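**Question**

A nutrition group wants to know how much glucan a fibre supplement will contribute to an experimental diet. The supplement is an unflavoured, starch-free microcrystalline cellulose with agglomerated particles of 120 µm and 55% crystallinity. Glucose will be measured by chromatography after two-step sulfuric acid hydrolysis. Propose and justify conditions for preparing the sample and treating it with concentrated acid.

**Model answer**

The analyte is held in coarse solid bodies, but only what enters the liquid is measured. Such assays read low whenever the bodies are inadequately opened. Kidney stone cultures illustrate this: brief hand grinding can miss microbes, probably because they remain within fragments.

Here the agglomerates correspond to those fragments. Some grades of this type are not fully hydrolysed after the customary one-hour swell, probably because acid moves slowly through them, and their crystallinity need not be unusual. The group would underestimate the glucan being fed.

The powder should be ball-milled and dried. Triplicate 5 mg portions should be swollen in 50 µL of 72% acid for four hours at room temperature, diluted with 1.45 mL of water, and autoclaved for an hour at 121 °C with recovery standards. Four hours is a starting point that improves glucose yield while sparing xylose and mannose. Results should be expressed against dry mass, with any deficit reported, because recovery may reach only about 93%.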